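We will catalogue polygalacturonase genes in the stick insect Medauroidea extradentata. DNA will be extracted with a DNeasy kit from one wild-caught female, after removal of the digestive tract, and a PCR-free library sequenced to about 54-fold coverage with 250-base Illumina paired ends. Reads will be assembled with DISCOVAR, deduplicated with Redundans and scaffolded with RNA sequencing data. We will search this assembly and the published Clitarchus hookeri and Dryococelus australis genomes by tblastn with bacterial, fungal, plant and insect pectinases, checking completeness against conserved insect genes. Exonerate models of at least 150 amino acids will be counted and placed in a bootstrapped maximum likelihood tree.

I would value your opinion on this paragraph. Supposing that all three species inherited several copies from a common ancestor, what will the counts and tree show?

Bacterial DNA deserves a quick calculation, because stick insect polygalacturonases are themselves of bacterial origin, so a bacterial best hit cannot identify contamination. Taking a host genome of roughly 2–3 Gb at 54-fold coverage, a 5 Mb bacterium would assemble at tenfold coverage with about 0.04% of the reads. That is a small share, but it requires roughly one bacterial genome per three diploid host cells, all from one strain. With the gut removed, surface pectin degraders are unlikely to reach that, while abundant intracellular symbionts seldom carry these enzymes. Any stray gene should also stand out through its depth, bacterial neighbours and position outside the stick insect clade. It would not mimic several copies shared across three independently sequenced species.

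Assembly is the likelier source of small counting errors. The proteins are roughly 350–400 residues long, so a split gene could pass your 150-residue cutoff twice, while Redundans could merge very recent duplicates. Anciently inherited copies should differ far too much to be confused by 250-base reads, so these errors should mainly affect the tips of the tree. Check fragments for complementary coverage of the protein and loci for doubled read depth.

I expect several genes in each species, with counts differing through later duplication, loss and assembly quality. The tree should show a stick insect group nested among bacterial sequences, divided into several clades that each contain two or all three species, with later duplicates forming species-specific clusters within them. Your plan should recover that ancestry, although exact counts will be approximate.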